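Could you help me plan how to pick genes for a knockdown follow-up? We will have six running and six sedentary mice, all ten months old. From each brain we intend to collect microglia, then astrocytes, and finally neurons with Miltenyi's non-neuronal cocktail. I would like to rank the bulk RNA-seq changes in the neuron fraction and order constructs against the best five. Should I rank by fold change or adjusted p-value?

Either ranking could send you after a blood vessel gene. The cocktail can deliver 90% neurons, but it can also let endothelial cells or oligodendrocytes through, and uneven carryover looks like regulation by exercise. Labs get different results, so begin with a spare mouse of the same age.

Compare its final fraction with unsorted cells by RT-qPCR. Look for a steep loss of Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap relative to Map2. If Olig2 stays up, remove oligodendrocytes with anti-O4 MicroBeads ahead of the cocktail. If Cldn5 and Pecam1 stay up, try CD31 MicroBeads alongside the anti-biotin beads. How much they help isn't established, so split a suspension and keep them if endothelial signal falls with acceptable cell recovery.

Count the cells and quantify the RNA too. Sequential isolation at this age may leave only a few tens of thousands of cells. Below roughly 100 ng, prepare all twelve libraries with one low-input method, such as MACE-seq.

With that protocol fixed, sequence the cohort, filter by adjusted p-value, and choose your five by effect size among genes that neurons express.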